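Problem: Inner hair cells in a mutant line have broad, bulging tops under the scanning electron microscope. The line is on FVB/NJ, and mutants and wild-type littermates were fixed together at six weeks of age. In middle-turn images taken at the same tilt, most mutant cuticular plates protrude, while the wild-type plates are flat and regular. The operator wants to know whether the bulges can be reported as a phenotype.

Score the mutant plates against the littermates you already have, and report the difference as a phenotype. With genotypes hidden, divide the number of cells with bulging plates by the number examined in each animal, then compare the groups using animals as the replicates.

Bulges become hard to interpret when FVB/NJ mice reach about four months. By then, wild-type inner hair cell plates can enlarge and carry a small knob even though hearing remains good, so a young reference exaggerates damage. That change is known from only one colony, and its exact onset is unsettled. Your animals, however, are six weeks old, when normal plates still look regular, and their flat-plated littermates confirm this directly. Age does not explain the difference, and you need no additional age series or sectioning to rule it out.

Continue with the usual analysis. Count fused or disarrayed bundles as a separate outcome, and state the age, background and cochlear position in the figure legend.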